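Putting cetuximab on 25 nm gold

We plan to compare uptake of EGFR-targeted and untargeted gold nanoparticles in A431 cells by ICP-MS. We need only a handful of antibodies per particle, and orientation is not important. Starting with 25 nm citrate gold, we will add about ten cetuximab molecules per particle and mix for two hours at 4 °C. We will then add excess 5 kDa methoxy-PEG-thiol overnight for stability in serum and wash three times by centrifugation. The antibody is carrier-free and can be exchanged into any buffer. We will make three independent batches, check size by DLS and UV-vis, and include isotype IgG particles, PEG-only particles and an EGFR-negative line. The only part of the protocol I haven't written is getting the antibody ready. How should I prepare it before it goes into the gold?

The overnight PEG-thiol step is what determines how to prepare your antibody. Unmodified cetuximab will adsorb to citrate gold, and that is often adequate for heavily coated particles. But your ten or so molecules will land in different ways, some held by a few weak contacts and others spread against the surface. Excess thiol can displace the loosely held ones, which then leave in the washes, though results differ between labs on how much adsorbed antibody is lost. Those remaining are likely to be the flattest, and may be partly unfolded or hidden beneath the 5 kDa PEG.

You need only a handful, but you have little margin. If an average of one or two usable antibodies remained, random loading would leave roughly 15 to 35 percent of particles with none. ICP-MS would report only the total gold associated with the cells, so a poor conjugate could look like a weak benefit from targeting.

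DLS and UV-vis will catch aggregation, but a PEG-coated particle can look much the same with or without a few antibodies. Your isotype particles and EGFR-negative line test specificity, yet cannot explain a missing effect, and three batches could all lose antibody alike. Competing carrier protein is already ruled out, and since orientation is unimportant, you don't need site-specific chemistry.

Plain adsorption might work, but I am fairly confident that a sulfur anchor on a spacer will be more dependable, so I would attach a 5 kDa OPSS-PEG-NHS linker. The NHS end couples to lysines, the disulfide end binds gold without any need to reduce the antibody, and the spacer helps hold it at the outside of the PEG coat.

Exchange the cetuximab into 100 mM bicarbonate at about pH 8.3, add a five- to tenfold molar excess of freshly dissolved linker, and leave it overnight at 4 °C. Aim for two or three linkers per antibody, since an average of one leaves about a third with no anchor. Remove free linker with repeated washes on a 50 kDa spin filter, finishing in a few millimolar HEPES near pH 8, and treat the isotype IgG identically. On the first batch, run an IgG ELISA on the wash supernatants to estimate how much stayed on the gold.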